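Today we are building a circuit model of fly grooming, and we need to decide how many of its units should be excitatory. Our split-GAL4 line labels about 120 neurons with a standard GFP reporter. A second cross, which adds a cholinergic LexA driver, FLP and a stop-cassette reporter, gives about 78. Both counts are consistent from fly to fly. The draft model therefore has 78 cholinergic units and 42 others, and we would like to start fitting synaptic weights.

Before fitting, ask whether those 78 are among the 120. They were counted in another genotype with another reporter, and intersections can label many cells outside the counted parent pattern. Transmitter "subsets" can even sum to nearly twice their parent, though how often is unknown. So neither 65% cholinergic nor 42 others is justified, and your weights would inherit any error. Perform ChAT in situ hybridisation in the parent genotype. In each fly, divide the double-positive cells by all GFP-positive cells, and build the model on that fraction.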